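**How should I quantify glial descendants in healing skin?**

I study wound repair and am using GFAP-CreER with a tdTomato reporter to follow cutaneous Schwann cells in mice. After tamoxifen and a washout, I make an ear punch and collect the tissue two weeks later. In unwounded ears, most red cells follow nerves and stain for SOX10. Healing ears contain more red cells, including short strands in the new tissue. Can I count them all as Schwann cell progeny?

**Best answer**

You first need to know what else was red before injury. GFAP-CreER can label a small minority of dermal endothelial cells. Nerves and vessels run together, so these are easily overlooked with SOX10 alone, and sprouting vessels could expand them into red strands.

Cancer genetics shows how much such a minority can do. It can stay unnoticed when Pten and Trp53 are deleted, then give almost every mouse angiosarcoma when Ptpn12 goes as well. Only one line supports this, so yours needs its own baseline.

Stain unwounded ears from induced and uninduced mice for CD31 and ERG. Work through the CD31-positive vessels systematically, asking in confocal stacks whether each ERG-positive nucleus belongs to a red cell. Express the positives as a fraction of all endothelial cells inspected, using multiple sections and animals. An empty count of 300 still allows about 1% labeling, whereas 3,000 lowers that 95% limit to about 0.1%.

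Then stain the wounds the same way. If endothelium was labeled at baseline, red vessels cannot be credited to Schwann cells. Score them separately, and confirm any claimed change of fate with an independent glial driver.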